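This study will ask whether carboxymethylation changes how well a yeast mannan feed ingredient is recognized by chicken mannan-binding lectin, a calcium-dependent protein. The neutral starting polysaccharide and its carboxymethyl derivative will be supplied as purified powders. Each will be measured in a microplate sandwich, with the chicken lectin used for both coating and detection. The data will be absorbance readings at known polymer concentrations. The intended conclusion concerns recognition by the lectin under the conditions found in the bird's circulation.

Compare the two polymers below saturation at several calcium concentrations, and take the primary result from the level physiological for chickens.

A single buffer cannot reveal whether the difference depends on that buffer. With human mannan-binding lectin, TEMPO-oxidized mannan gives less signal than native mannan. Increasing calcium chloride from 5 mM to 30 or 100 mM raises only the oxidized signal, removing part of the gap. That effect rests on limited evidence from one lectin and mannan pair, so we will test whether it extends to our materials.

1. We will run both polymers at physiological calcium, in the working buffer, and at 5, 30 and 100 mM calcium chloride in Tris-buffered saline with 0.1% Tween-20. Each concentration will be maintained during capture, washing and detection, and will have its own blanks.

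2. We will start with dilutions from 100 to 0.78 ng/mL and extend them downward if absorbance remains at its maximum. A saturated parent signal could hide a change.

3. Within each buffer, we will subtract blanks and compare derivative with parent at matching, unsaturated concentrations. We will then examine whether that gap changes between buffers.

4. If it does, we will supplement the 5 mM buffer with 75 mM sodium chloride to match the ionic strength of the 30 mM buffer. Equal recovery in the two will point to a general salt effect.

We will not treat high calcium as the more accurate condition. Even for the human lectin, the reason for the recovery is unknown, as is the reason it is incomplete. Selecting the buffer with the closest agreement could conceal a loss that matters in the bird. Results will be described as sandwich signal, which does not directly measure affinity.

A steady gap will justify keeping the working buffer for routine runs. A changing gap will be reported as buffer-dependent, with every level shown. In both cases, the conclusion about circulation will rest on the measurement at physiological calcium.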